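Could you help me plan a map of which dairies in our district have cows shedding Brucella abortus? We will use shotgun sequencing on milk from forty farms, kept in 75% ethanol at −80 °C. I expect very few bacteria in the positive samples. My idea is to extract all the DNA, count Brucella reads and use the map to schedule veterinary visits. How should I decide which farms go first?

Remove cow DNA before making libraries. Otherwise, host reads can swamp a light infection and put a shedding herd among your negatives. Your preservative is no obstacle, because B. abortus in cow's milk stored this way is detectable after HostZERO depletion at a few tens of cells per mL.

Under appropriate containment until inactivation, spin the equivalent of 1 mL of milk at 16,000 × g. Take up the pellet in 200 µL of PBS and run HostZERO, with 3 minutes of bead beating at 50 Hz in a precooled mill. Raw milk gains roughly tenfold to a thousandfold in Brucella read share, although the gain after ethanol storage has not been measured directly.

Sequence Brucella-free milk and kit blanks too. Bench experience is that reagent DNA can pass for a rise in Pseudomonadaceae. Before adding another bacterium to the map, test it in spiked, stored milk with and without depletion.

Recovery may be incomplete, so avoid ranking farms by read count. Mark them as detected or not detected, and send confirmatory visits first to those with Brucella-specific reads clearly above the controls.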